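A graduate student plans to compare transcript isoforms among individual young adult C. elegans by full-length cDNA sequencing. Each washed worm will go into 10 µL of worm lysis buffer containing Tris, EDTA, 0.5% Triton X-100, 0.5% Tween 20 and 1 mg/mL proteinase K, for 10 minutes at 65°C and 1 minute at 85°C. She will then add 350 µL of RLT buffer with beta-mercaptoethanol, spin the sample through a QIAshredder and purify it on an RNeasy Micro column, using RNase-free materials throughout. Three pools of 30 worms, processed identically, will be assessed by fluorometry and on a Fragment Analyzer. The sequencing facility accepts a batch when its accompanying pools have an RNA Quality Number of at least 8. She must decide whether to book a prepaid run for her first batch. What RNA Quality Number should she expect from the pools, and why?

An RNA Quality Number largely reflects how intact the ribosomal RNA is, so it helps to follow that RNA through the tube and ask when it is protected. Once RLT is added, guanidinium and beta-mercaptoethanol rapidly disable RNases. The QIAshredder and column are unlikely to damage it much, and thirty adults should supply enough for a readable trace. RNase-free materials make outside contamination an unlikely problem too.

That leaves the eleven minutes before RLT. Heat alone should do limited harm over this period, because EDTA binds the metal ions that promote strand cleavage. But the worm brings its own RNases, particularly in the intestine and its lysosomes, and washing cannot remove them. Triton and Tween dissolve the membranes that separate these enzymes from cytoplasmic RNA without unfolding the enzymes. EDTA offers little protection here, since many RNases need no metal.

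The method therefore depends on proteinase K and heat destroying the RNases before they cut. They may do so, but digestion takes time, and the protease is simultaneously stripping protective proteins from the ribosomes. The final step at 85°C comes too late to prevent earlier damage. This kind of lysis can look perfectly satisfactory in quantitative PCR, because a short amplicon survives in a transcript broken elsewhere. Full-length sequencing is much less forgiving, and broken molecules can be mistaken for shorter isoforms.

Notice also that thirty worms in the same 10 µL release thirty times as much RNase as one. The pools could consequently look worse than the individual samples, yet the pools decide acceptance. Fluorometry will offer no warning, since fragmented RNA still gives a signal.

She should expect partial degradation and a number below 8, perhaps around 4 to 7. Falling short seems more likely than passing, although the numerical range is only a rough judgement, since the speed of RNase inactivation in this buffer is unknown. She should hold off booking and first run trial pools on the Fragment Analyzer, comparing her method with worms frozen and mechanically disrupted directly in RLT. She can then pay for the run using whichever preparation consistently reaches 8.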